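A reaction that stops when an enzyme is left out seems to need that enzyme's chemistry. Yet a shortened form of the ligase HUWE1 can build ubiquitin chains when given an E2 carrier protein that cannot carry ubiquitin, and builds none without it. Nobody knows why. Omitting the E2 removes its presence along with its catalysis.

In general, withholding a whole ingredient cannot reveal which of its properties mattered.

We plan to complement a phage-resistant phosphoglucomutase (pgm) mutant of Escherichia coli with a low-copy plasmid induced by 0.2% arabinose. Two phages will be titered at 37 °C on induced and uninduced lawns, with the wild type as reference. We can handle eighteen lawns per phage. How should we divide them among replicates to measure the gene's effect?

Here too, one addition brings two changes, and the gene we care about could collect the credit for both.

| Role | Ligase assay | Phage assay |
|---|---|---|
| Addition | E2 protein | Arabinose |
| Intended action | Ubiquitin transfer | Gene expression |
| Accompanying change | Protein present | Sugar available |
| Matched control | Dead E2 | Induced empty-vector mutant |

Replicating the planned comparison could therefore give a precise overestimate. In Erwinia amylovora, arabinose alone makes a pgm mutant susceptible to some phages, despite having no obvious bypass route and restoring no measurable exopolysaccharide. For E. coli, this is a suspicion to check.

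Run three independent repeats of six lawns: wild type, empty-vector mutant and complemented mutant, each with and without arabinose. Divide each titer by the wild-type titer on the same medium. For each phage, credit the gene only with the gain over the induced empty-vector mutant. If both mutant strains become equally sensitive, change to the native promoter before adding replicates.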